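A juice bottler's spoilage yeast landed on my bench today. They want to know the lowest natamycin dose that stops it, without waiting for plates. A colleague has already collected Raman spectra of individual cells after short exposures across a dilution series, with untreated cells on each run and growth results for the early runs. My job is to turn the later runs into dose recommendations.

Above all, I must judge each cell separately before pooling anything. Near an inhibitory dose, bacteria can move either way along one spectral signature or stay still, which flattens averages and frustrates linear classifiers. Yeast might too. I'll subtract the run's untreated mean from each normalised spectrum, train a radial-kernel support vector machine on untreated versus inhibited cells, and take the lowest dose where most cells register an effect. This is unestablished for yeast, so I'll compare it with averaging on held-out runs that have growth results.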